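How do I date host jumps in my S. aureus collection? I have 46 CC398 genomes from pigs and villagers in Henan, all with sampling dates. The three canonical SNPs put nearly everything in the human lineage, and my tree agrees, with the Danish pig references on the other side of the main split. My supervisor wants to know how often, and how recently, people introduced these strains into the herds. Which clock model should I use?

Most people would count each "human" pig cluster as an introduction and start dating. That can manufacture recent jumps. Those SNPs recognise the livestock lineage common in Europe and North America. China has its own animal-adapted clade, dating to roughly the mid-1970s, which types as human. Splitting your tree in two hides it as well.

Settle the lineages before choosing a clock. Above all, add Chinese animal genomes, including methicillin-susceptible ones, which make up most of that clade. Rebuild a recombination-masked core-genome tree with these, regional worker and patient genomes, and international references. Then map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Call an isolate regional livestock if it sits in a supported animal clade outside the classic one and lacks a complete immune evasion cluster. Look for tet(L) as support, rather than the classic tet(M). Leave ambiguous placements unresolved.

Only pig isolates nested among human isolates are good candidates for recent introduction. The others may have decades of animal ancestry.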